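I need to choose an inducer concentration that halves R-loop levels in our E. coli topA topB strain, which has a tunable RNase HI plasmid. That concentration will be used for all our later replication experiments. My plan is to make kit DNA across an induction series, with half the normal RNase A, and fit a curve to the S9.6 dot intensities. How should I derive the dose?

A quick fit could give you the dose that halves an RNA background instead of the hybrids. S9.6 binds double-stranded RNA surviving reduced RNase A treatment, and this mutant gives especially strong background without RNase HI overproduction. Your uninduced baseline is therefore suspect.

At every concentration, including zero, digest paired DNA aliquots with RNase III, adding RNase HI to one. Clean them up and blot equal amounts together. Fit the signal lost to the added RNase HI, and choose the dose that brings this difference to half its uninduced value.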